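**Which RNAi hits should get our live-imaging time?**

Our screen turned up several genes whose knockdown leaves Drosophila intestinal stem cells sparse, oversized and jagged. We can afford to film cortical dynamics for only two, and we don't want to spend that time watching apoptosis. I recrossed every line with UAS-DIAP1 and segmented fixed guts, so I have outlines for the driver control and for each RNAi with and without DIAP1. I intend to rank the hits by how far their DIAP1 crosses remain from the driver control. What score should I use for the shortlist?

**Best answer**

Score each hit against flies expressing DIAP1 alone, using cells of comparable area. DIAP1 can itself enlarge these stem cells, and large cells are generally more jagged even in controls. Your ranking could therefore reward a hit whose own defect was fully rescued.

1. Add the DIAP1-only cross and image it alongside age-matched driver controls and both versions of each RNAi. Verify that DIAP1 reduces stem cell loss, since persistence means little if inhibition failed.
2. Export gut identity, area, aspect ratio (major/minor axis) and form factor (4π × area/perimeter²). A low form factor with a high aspect ratio may just mean a long cell.
3. Overlay the area distributions. Credit a hit with apoptosis-independent enlargement only if its DIAP1 cross exceeds DIAP1 alone. Mark a tie as unresolved.
4. For each genotype, plot form factor against area and calculate Spearman's correlation. You can skip matching if the areas agree or shape is unrelated to area.
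5. Otherwise, choose an area band that the genotypes share, and confirm that sizes inside it are similar. Record cell counts, as large controls may be scarce. Subtracting the DIAP1-only mean is no substitute, because RNAi can strengthen the dependence on size.
6. Run Mann–Whitney tests on gut medians within the band. RNAi plus DIAP1 versus DIAP1 alone tests persistence, and versus RNAi alone tests rescue. Matching matters here too, as simply having fewer large cells can look like rescue and cost you a good hit.
7. Move the band limits to see whether the ranking holds, and report the unmatched results beside it.

Film the hits with the largest stable form factor deficit relative to DIAP1 alone and little sign of rescue. Their cells could still be dying by another route. The DIAP1 size effect is thinly documented and unexplained, so use your new cross to measure it in your stocks.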